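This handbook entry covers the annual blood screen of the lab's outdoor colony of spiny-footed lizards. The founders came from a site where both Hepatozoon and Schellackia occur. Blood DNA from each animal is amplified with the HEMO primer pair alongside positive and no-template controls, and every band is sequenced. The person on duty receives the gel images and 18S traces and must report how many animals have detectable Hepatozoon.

1. Note the primer pair on the report, because it determines how results are read. HepF300/HepR900 can amplify Schellackia in preference to Hepatozoon in a co-infected lizard, so an eimeriorinid read from that pair needs an independent test. Our HEMO primers are hemogregarine-specific, so Schellackia does not take over the reaction, and direct scoring is appropriate.

2. Check the controls and repeat any run in which they fail. Contamination creates false positives, while failed amplification creates false negatives.

3. Compare each sequence with reference sequences and enter a Hepatozoon match as positive. Sequencing is needed because a band alone does not establish the genus.

4. Enter a sample with no band in a valid run as "not detected." This wording allows for very light infections. Schellackia in the colony is no reason to add a second assay.

5. Divide the number of positive animals by the number tested and report this as detected Hepatozoon prevalence. Make no entry for Schellackia, since this screen does not assess it.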